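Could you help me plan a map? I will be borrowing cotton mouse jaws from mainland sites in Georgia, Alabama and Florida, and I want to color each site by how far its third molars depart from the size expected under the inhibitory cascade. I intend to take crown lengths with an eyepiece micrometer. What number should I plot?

Plot two numbers per site, and add crown widths to your measuring sheet. Cotton mouse third molars are longer than the cascade predicts, but those same teeth are smaller than predicted in length-times-width area. This holds at several localities, so a map labeled "size" could change color simply because you changed the measure. Neither has been shown to be the better choice.

Take maximum length and width on all three molars, and multiply them for area. Drop any jaw missing one of the six readings from both analyses. For each mouse, calculate D = (M3 − 2 × M2 + M1)/M1 from lengths, then again from areas. Values above zero mean a third molar larger than predicted.

Average each version within sites. I would also bootstrap the mice within each site for 95% intervals, using an open symbol for no clear departure wherever an interval includes zero.

Draw two panels with a shared color scale centered on zero, and title them "Crown length" and "Length-times-width area."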